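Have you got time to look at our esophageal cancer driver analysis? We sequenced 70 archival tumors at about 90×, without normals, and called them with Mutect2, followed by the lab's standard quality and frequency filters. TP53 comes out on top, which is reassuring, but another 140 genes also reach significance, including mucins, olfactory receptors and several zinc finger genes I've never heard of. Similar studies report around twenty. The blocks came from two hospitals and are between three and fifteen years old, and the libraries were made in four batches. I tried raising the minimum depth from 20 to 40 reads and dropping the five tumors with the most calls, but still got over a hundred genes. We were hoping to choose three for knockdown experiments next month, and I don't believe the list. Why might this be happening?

My best bet is leftover germline variation, compounded by a weak background mutation model. More depth fixes neither. I'd check these in order:

1. Rare inherited variants survive frequency filters, often hundreds per patient. Common ones survive too if your database lacks them, so check which release the lab's filter uses, especially if it's gnomAD v2 lifted to GRCh38. Annotate with current gnomAD exomes and genomes, plus any local population panel. Look for allele fractions near 50% even in impure tumors. Filter at about 0.0001 using the highest gnomAD ancestry frequency and drop locally common variants, sparing known hotspots, and use PureCN to flag likely germline calls.
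2. The driver test may ignore regional mutation rates, which favors olfactory receptors and long genes. Rerun with dNdScv or MutSigCV. If you weren't using one, this is the quickest test.
3. Mismapping produces recurrent calls in mucins and zinc finger genes. Look for identical variants across patients and poor mapping quality in IGV, then apply a panel of normals and mask segmental duplications.
4. Formalin damage produces low-fraction C>T calls. Plot their counts by block age, hospital and batch, and confirm that LearnReadOrientationModel output went into FilterMutectCalls.

If the list stays long, sequence normal tissue from uninvolved margins or nodes. For next month, choose genes that survive reanalysis, are expressed in your model and have support in matched cohorts of the same histology. Confirm by Sanger that their variants are absent from the carriers' normal tissue.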